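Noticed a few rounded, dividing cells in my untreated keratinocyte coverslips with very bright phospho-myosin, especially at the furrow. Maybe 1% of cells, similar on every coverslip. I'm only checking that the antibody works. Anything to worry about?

No, that's just what you'd hope to see. Myosin light chain is strongly phosphorylated in the cortex as cells round up for mitosis, and then in the contractile ring, so bright furrows are a good built-in positive control. About 1% dividing cells is also normal for keratinocytes.

Set your exposure on the interphase cells if those are what you'll be studying, and leave the mitotic ones out of any later intensity measurements.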